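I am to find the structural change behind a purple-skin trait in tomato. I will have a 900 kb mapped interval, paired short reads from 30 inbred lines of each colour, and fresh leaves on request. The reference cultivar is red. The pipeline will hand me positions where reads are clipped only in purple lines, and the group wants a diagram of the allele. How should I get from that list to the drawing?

Every position on the list will describe purple DNA in the coordinates of a plant that may lack some of it. An aligner cannot put a read on sequence it has never been given. It may settle for a short resemblance elsewhere and trim off the rest, always at the point where the resemblance stops. Precision and perfect agreement with the trait would follow even though nothing had happened at that spot.

So a segment peculiar to purple lines could cast clusters onto repeats across my interval. If I joined them up, I would draw something too large or in the wrong place. I know this artefact from cattle and can only suspect it in tomato, but the list alone cannot exclude it.

I will treat each cluster as a candidate, since it may lie on intact DNA. First I will search the aligned and clipped portions against the genome, looking for shared repeats and sequence with no match. Then I will run long-range PCR across every site in both colours, allowing for products far longer than predicted, and read them on a long-read instrument. The new allele, corrected with short reads, goes into the reference where its flanks belong. I will remap all 60 lines and draw the diagram when every cluster has cleared, investigating any survivor as an assembly error or a second variant.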